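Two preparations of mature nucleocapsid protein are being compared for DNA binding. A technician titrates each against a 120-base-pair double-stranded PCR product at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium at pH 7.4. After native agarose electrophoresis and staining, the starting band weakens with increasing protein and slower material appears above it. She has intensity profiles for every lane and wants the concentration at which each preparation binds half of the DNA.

The calculation follows from where bound molecules end up. The field pulls on DNA's negative charge while the gel resists its passage. Bound nucleocapsid lowers the net charge and enlarges the object, so the complex lags unless its shape becomes much more compact.

Such compaction does occur with long, dilute single-stranded circles in magnesium. They are floppy coils, and near-saturating NCp7 shrinks them so much that complexes run ahead of free DNA. Counting only slower material would then miss binding.

Here the substrate is a 120-base-pair duplex. At 0.34 nm per base pair, it is about 40 nm long, shorter than the roughly 50 nm persistence length of double-stranded DNA. It behaves almost as a rod and offers no loose coil to shrink. Conventional scoring therefore applies, and the profiles agree with it.

1. Define the free-DNA window from the protein-free lane, and use that window throughout.

2. Subtract local background and measure the intensity F in each window. Call the protein-free value F₀. Use equal loading and an unsaturated image so that intensity tracks DNA amount.

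3. Since bound molecules leave the window, F/F₀ is the fraction still free. The bound fraction is therefore θ = 1 − F/F₀. Using the free band avoids assuming that coated DNA stains equally well.

4. Plot θ against total protein for each preparation, and check that the series extends to a plateau.

5. Find the neighbouring concentrations P₁ and P₂ whose fractions θ₁ and θ₂ lie on either side of one half. For closely spaced points, the midpoint is P₁ + (0.5 − θ₁)(P₂ − P₁)/(θ₂ − θ₁).

6. Repeat the titrations independently and compare the midpoints with their spread.

The preparation with the reproducibly lower midpoint has greater apparent binding activity under these conditions. Report the values as half-binding concentrations, because each fragment can hold several proteins and total protein may exceed free protein.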